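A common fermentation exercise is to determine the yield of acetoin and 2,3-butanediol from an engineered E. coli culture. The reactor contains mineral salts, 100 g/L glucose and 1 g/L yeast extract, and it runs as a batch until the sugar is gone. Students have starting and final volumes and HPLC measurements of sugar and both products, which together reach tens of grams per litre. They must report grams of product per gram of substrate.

Before assigning product to a substrate, consider what else the cells could have made it from. This matters when a rich supplement is about as plentiful as the substrate. With 5 g/L acetate and 5–10 g/L yeast extract, for example, the extract can account for almost all the diol. Such cultures need a substrate-free control and a change to defined medium.

Here, glucose outweighs extract a hundred to one. Even if the extract were converted gram for gram, it would provide only 1 g/L, a few percent of the total, and its true contribution will be smaller. The medium can stay as it is, and the ordinary calculation applies.

Multiply each concentration by the culture volume at that time to obtain masses. Add acetoin and butanediol together, since cells interconvert them, and calculate:

Yield = (final product mass − initial product mass) / mass of glucose consumed.

Check that the answer does not exceed the theoretical limit of about 0.5 g/g on glucose, and report it with the medium composition.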